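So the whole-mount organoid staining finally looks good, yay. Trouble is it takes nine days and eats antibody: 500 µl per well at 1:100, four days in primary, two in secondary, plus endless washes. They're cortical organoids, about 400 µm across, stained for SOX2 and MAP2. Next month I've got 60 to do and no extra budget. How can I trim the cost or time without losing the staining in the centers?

Cut the volume first, keeping the antibody at 1:100. Organoids this size can be pooled by condition, five in 200 to 250 µl in a 2 ml round-bottom tube with gentle rocking. For 60, that takes 24 to 30 µl of each primary, compared with 300 µl if you currently stain one per well. If you need to track individuals, use 50 to 75 µl each in a sealed U-bottom 96-well plate.

For time, try two days in primary and one in secondary at room temperature, with 0.02% sodium azide. Replace each wash series with three or four one-hour washes in a large volume, and add DAPI with the secondary. Keep your permeabilization and clearing unchanged. That should bring you to five or six days.

Before committing, run three spare organoids each through the current protocol, reduced volume alone, and reduced volume with shorter incubations. Compare central optical sections, looking at SOX2 in internal rosettes, since MAP2 is often naturally stronger near the edge. If reduced volume alone dims the centers, antibody is probably being depleted, so pool fewer per tube. If only the shorter version fails, restore the longer incubations and stain all 60 in parallel, which still saves the money.

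Use wide-bore tips rinsed in BSA so you don't lose organoids during transfers.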